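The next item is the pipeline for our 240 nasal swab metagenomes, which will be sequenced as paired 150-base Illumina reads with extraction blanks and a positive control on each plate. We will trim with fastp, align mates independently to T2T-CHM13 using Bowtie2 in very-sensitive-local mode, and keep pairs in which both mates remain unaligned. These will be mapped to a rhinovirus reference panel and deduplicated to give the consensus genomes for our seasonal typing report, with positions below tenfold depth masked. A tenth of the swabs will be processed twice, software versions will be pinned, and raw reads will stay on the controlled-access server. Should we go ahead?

Our host filter is aggressive, so could it throw away rhinovirus? Local alignment can flag a read on a fairly short match, and one flagged mate costs us the pair. Still, at default scoring a 150-base read needs the equivalent of about 30 perfectly matched bases, which rhinovirus should rarely share with the human genome. Reads running into the poly(A) tail may go, but that would thin coverage at the very end and leave the capsid regions used for typing intact.

In the other direction, some human reads will survive. That would matter if we were releasing filtered reads, but our output is viral consensus sequence, and the raw data stay under controlled access. Stray human reads are very unlikely to map to the panel deeply enough to shape a consensus.

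Rhinoviruses are diverse, so a strain distant from our references could map patchily. With positions below tenfold depth masked, that should mainly appear as visible gaps, as will low viral load, and typing does not require a complete genome. Deduplication may discard some independent fragments in very strong samples, but those have depth to spare. Mixed infections could blur an occasional consensus, though probably too few to change the seasonal picture.

Carryover between wells could produce false types, but the blanks on each plate and the 24 repeated swabs give us a reasonable chance of seeing any systematic problem. A failure to recover and reverse-transcribe viral RNA would be conspicuous as missing coverage, and the positive controls will help us recognise a failed plate. Pinned versions keep the analysis consistent across batches.

None of these risks looks likely to distort the typing report, so we will go ahead with the pipeline as written.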